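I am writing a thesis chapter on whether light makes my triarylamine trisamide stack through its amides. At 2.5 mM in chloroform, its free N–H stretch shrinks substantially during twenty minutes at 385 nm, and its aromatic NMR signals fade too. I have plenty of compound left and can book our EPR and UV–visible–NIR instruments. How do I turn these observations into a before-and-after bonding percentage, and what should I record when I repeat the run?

You can estimate the "before" figure, but the "after" figure will be an upper limit. Your conditions generate radical cations, which also remove free N–H intensity. They apparently associate with neutral molecules into mixed-valence aggregates, so a few percent of radicals can alter several times as much material. Exchange with radicals can erase NMR signals too, so that fading does not settle the question.

For the repeat, split the solution. Keep half dark with the same temperature history, since solutions this concentrated can assemble unprompted. Measure the other half immediately before switching on the lamp, then follow both over time.

For each spectrum, work out α = 1 − A/(cℓε). A is the area near 3433 cm⁻¹, c is the total molecular concentration, ℓ is the cell path, and ε is the integrated molar absorptivity of the fully dissociated neutral compound.

Next, see what grows. Normal stacks appear near 3290 and 1655 cm⁻¹, whereas oxidised and mixed-valence species give a very broad feature near 3200 cm⁻¹ and a sharp one near 1566 cm⁻¹. The latter pair looks like the red shift you are hoping for, but must not be counted as bonding. Losses at 3433 and 1683 cm⁻¹ happen either way.

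Overlay normalised traces of the 1566 cm⁻¹ band, the 820 nm absorption and the EPR radical content, calibrated with TEMPO. If N–H loss keeps pace with them, oxidation may account for it. This also checks the assignments, which rest mainly on kinetics in very few compounds. Do not subtract the radical percentage, because that ignores the affected neutral molecules.

Then write: "Bonding was X% beforehand and no more than Y% after exposure, a rise of no more than Y − X points, at R% radicals."

Say that light drives stacking only if the 3290 and 1655 cm⁻¹ bands outgrow the dark half and a structural measurement, such as small-angle scattering, agrees. Run it promptly, because radicals decay. Scattering can miss small aggregates, so a negative result leaves some extra bonding possible.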